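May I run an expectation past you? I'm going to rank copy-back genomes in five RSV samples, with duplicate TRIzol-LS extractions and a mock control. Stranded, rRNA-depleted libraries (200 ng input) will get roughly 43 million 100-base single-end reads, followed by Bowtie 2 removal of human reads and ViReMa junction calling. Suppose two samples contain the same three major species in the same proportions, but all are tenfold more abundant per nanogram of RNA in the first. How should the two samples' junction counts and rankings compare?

Your counts measure each junction's share of the library, so the main question is whether a nanogram of input leaves similar amounts of RNA after rRNA depletion in both samples. If the first were overwhelmingly viral, its larger non-ribosomal pool would compress the difference. Halving the tenfold gap would require that pool to double, though, and copy-back genomes are usually too small a fraction to do that themselves. Nothing you describe implies such a shift, and the host, viral and residual rRNA read totals would reveal one.

ViReMa could also miss or misplace junctions, particularly near read ends or repeated sequence. However, you are comparing identical junctions with the same read length and pipeline, so each species' detection efficiency should cancel between samples. It could skew the apparent proportions within both samples alike, while sporadic false junctions are unlikely to outrank well-supported major species.

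You should therefore see the same three species in the same order, each with roughly ten times as many junction reads in the first sample. Near ties may swap in the second if its counts are low, and the mock should have essentially none. Compare counts per million total reads before human-read removal, since dividing by viral reads could hide the abundance difference.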